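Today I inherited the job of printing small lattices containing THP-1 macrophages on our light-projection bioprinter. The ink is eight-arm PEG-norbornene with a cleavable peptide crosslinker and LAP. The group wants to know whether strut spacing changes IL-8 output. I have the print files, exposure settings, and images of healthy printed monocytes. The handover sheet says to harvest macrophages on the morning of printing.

Those images only tell me that monocytes tolerate printing. The printer cures PEG through radicals, and cells already matured on plastic can survive that kind of encapsulation poorly. Whether radicals, detachment, or ligand mismatch is to blame, a healthy harvest would not reassure me.

So I will print untreated monocytes and turn them into macrophages inside the lattices. I will start at 5 million cells/mL, then keep the prints in RPMI with 10% serum and 200 nM PMA for 72 hours. Some will stay untreated. At least two washes and fresh PMA-free medium will precede stimulation.

I need evidence that the cells matured, so I will digest spare prints with collagenase and see whether CD11b and CD68 match macrophages from plastic. I also need live/dead stacks for each spacing on days 1, 3, and 7, so that I can report IL-8 per surviving cell.

Support for this order comes from soft cast gels, and other labs' results are uneven. Before committing, I will print a few lattices both ways and compare survival.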